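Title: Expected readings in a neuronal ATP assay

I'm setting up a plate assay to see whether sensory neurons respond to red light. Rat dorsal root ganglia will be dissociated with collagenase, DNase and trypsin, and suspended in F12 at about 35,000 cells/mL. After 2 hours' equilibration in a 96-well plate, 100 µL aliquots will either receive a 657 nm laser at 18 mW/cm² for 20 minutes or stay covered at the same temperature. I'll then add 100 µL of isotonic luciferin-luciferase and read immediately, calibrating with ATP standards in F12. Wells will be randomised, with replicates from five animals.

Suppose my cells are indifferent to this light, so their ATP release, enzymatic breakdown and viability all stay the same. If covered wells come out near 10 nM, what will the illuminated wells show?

The exposure totals about 22 J/cm², so the first question is whether it could destroy ATP without involving the cells. ATP absorbs near 260 nm and essentially not at 657 nm, so loss would require a photosensitiser. The riboflavin and folate in F12 absorb ultraviolet or blue light, while phenol red absorbs very little this far into the red. None should generate enough oxidant to remove measurable ATP or alter the subsequent luciferase reaction. The enzyme and luciferin are added afterwards and are never irradiated.

The plate could glow after illumination, but red light excites such afterglow poorly, and 10 nM in 100 µL is 1 pmol of ATP, a comfortably strong signal.

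Adding reagent can release ATP mechanically, and residual dissociation enzymes or F12 components can affect light output. These may influence the absolute value, but both groups receive the same handling at the same temperature, so they should not create a difference.

The illuminated wells should therefore also read about 10 nM, matching the covered wells within ordinary assay scatter.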